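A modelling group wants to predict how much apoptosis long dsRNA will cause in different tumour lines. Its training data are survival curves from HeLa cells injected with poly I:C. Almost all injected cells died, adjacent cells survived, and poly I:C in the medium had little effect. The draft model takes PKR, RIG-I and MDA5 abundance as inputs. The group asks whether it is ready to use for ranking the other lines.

Survival after injection reflects every pathway the RNA engages, including those outside the compartment where it was placed.

**1. What could the model be missing?**

It omits endosomal TLR3–TRIF signalling and cFLIP, the short-lived inhibitor of caspase 8. In HeLa, PKR arrests translation, cFLIP decays, and an otherwise tolerated TRIF signal becomes lethal. Neither surviving neighbours nor harmless external RNA excludes this.

**2. Which data should be collected before ranking anything?**

Follow injected wild-type, PKR-null, TRIF-null and double-null cells from 3 to 24 hours. Also inject cells pretreated for six hours with 20 mM ammonium chloride to block acidification. Then apply 5 µg/ml external poly I:C, 10 nM coumermycin, or both to PKR-null cells carrying a coumermycin-activated gyrase B–PKR fusion.

**3. How should the results change the model?**

Independent pathways predict that fractional survival follows S(both) = S(PKR) × S(external RNA). In HeLa that would leave roughly half alive, but expect almost none. If the excess killing needs TRIF, add an interaction term and consider TLR3 and cFLIP as inputs. Their levels may differ between lines, so validate predictions outside HeLa directly.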